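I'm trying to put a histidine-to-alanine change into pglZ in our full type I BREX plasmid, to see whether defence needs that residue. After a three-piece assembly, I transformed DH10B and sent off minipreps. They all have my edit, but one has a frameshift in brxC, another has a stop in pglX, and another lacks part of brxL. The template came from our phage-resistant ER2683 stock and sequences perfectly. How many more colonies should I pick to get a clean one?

Assorted knockouts like these tend to arise when a host disfavours the working operon, so that rare defective molecules found the colonies. Further picking will probably uncover more of them.

Repeat the assembly and transform it straight into ER2683, which demonstrably keeps your system functional. Sequence several plasmids end to end, and keep your stocks there too.

Host intolerance is a plausible but unproven explanation, so check by putting an unedited assembly into both strains. If that also breaks only in DH10B, the strain is the likely culprit, rather than your pglZ edit.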